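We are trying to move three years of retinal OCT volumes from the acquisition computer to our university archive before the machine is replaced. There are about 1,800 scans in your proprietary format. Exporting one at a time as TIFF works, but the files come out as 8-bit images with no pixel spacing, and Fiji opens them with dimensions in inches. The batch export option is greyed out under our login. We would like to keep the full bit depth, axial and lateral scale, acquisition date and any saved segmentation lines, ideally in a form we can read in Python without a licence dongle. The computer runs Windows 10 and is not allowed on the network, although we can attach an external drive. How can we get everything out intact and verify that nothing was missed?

Copy the native data first, then convert it on another computer. Those 8-bit TIFFs are unsuitable as masters, and the inches are just a print setting.

- Close the software and copy the entire data folder, database and calibration files to an NTFS drive, encrypted if these are patient scans. Use robocopy with /E /DCOPY:T /R:2 /LOG:copy.txt, and run any built-in backup too.
- Try the application's administrator login, since batch export is probably restricted by permissions or licence. If it stays grey, send support your software version and request batch access and the format specification.
- Export full-depth volumes, with spacing, dates and segmentation as XML or CSV where offered. Otherwise, try the dongle-free Python packages OCT-Converter or eyepy, checking that they support your format and recover those fields.
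- Archive OME-TIFF or HDF5 copies alongside the originals, testing ten scans before converting the rest.

To verify, compare SHA-256 hashes on the source and archive using PowerShell's Get-FileHash, which works offline. Match every converted scan to the database by subject, eye, date and B-scan count. Then check bit depth, scale and segmentation overlays on about twenty spanning all three years. Include manually corrected scans, as edits may be stored separately.

Keep the old computer and dongle until you have two verified copies.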